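## GFP-negative lysosomes do not prove recycling

In fixed, unpermeabilized cells, a receptor's GFP tag can be undetectable in dextran-marked lysosomes that contain its ligand, even in neutral buffer. Yet after the same ligand treatment, permeabilized cells show both GFP and ligand in late endosomes/lysosomes marked by LAMP-1. Relying on the first preparation alone can therefore make you miss receptor delivery to these late compartments.

## Why the tag may be dark

Acid quenches GFP, and one possible explanation is that lysosomes stay acidic after fixation until permeabilization lets neutral buffer in. Alternatively, the marker may explain the difference. Chased dextran marks mature lysosomes, where GFP may already be digested, whereas LAMP-1 also marks late endosomes, where it may remain visible without permeabilization.

## Permeabilize and stain for LAMP-1

Fix in 3.4% paraformaldehyde for 15 minutes, then permeabilize with 0.25 mg/mL saponin in neutral phosphate-buffered saline for 20 minutes, both at room temperature. Stain with 10 μg/mL anti-LAMP-1, then a fluorescent secondary antibody in 0.25 mg/mL saponin, and image in neutral buffer. Include no-ligand and untransfected controls.

This recommendation rests on successful use, without a same-marker comparison showing that saponin makes the difference. Report the location as "late endosomes/lysosomes", because LAMP-1 cannot distinguish them.

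## Check for masked GFP in lysosomes

If your conclusion concerns lysosomes specifically, load them with red fixable dextran and far-red ligand, then fix. Image the same lysosomes containing both labels before and after saponin with identical settings, subtracting background. Include identically loaded no-saponin and untransfected controls.

If GFP rises beyond both controls, it was masked, though not necessarily by acid, so permeabilize before scoring delivery. An unchanged signal is inconclusive, because digestion and recycling both leave lysosomes dark. Try lysosomal protease inhibitors or earlier time points, still with permeabilization.

## When fixation alone is enough

The contrast between preparations is established for the receptor FcRn, tagged with EGFP on its cytosolic tail, in HMEC-1 endothelial cells after six hours with an antibody ligand. Do not assume that other receptors or cells are exempt.

Fixation alone suffices to show delivery of an Alexa 647-labelled ligand, because the dye tolerates acid and proteases. It also suffices for cytosol-facing GFP at the plasma membrane or on recycling tubules, where the tag meets neither. But when ligand reaches lysosomes and GFP is missing, permeabilize at neutral pH, stain for LAMP-1, and never infer recycling from absent GFP alone.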